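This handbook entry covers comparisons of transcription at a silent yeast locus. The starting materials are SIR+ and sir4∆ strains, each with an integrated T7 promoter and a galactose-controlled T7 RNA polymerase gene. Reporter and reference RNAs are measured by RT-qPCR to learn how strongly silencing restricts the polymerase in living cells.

1. Avoid galactose in plates and starters. Long polymerase exposure allows escape, making roughly hundredfold protection look like a few-fold.
2. Grow cells to OD600 0.7 in 2% raffinose, because glucose delays induction.
3. Withdraw a zero-hour aliquot, then bring galactose to 2% to start exposure at a known moment.
4. Freeze aliquots at 0.5, 1, 2, 4 and 8 hours, since designs may differ in timing.
5. Divide sir4∆ reporter/reference by SIR+ reporter/reference. Use two hours if only sir4∆ has risen substantially, and record the time, because the ratio depends on it.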